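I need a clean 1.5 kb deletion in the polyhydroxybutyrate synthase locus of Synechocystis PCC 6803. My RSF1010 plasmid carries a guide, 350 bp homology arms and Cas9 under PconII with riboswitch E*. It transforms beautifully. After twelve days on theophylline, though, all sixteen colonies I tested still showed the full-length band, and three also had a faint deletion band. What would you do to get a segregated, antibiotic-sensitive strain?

Your induced Cas9 is probably too scarce for about twenty chromosome copies, so further screening will gain little. Rebuild with strong Ptrc, its 5′ UTR and constant region, then tight riboswitch B. Copy promoter and leader together, as their separate contributions are untested. Avoid riboswitch C, which is weak but still leaks. Select without inducer, then plate on 0.25 mM theophylline, looking for heavy killing and green survivors without the full-length band. Put PnrsB driving LVA-tagged MazF on the same plasmid, cure edited clones on nickel without antibiotic, and confirm their sensitivity.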